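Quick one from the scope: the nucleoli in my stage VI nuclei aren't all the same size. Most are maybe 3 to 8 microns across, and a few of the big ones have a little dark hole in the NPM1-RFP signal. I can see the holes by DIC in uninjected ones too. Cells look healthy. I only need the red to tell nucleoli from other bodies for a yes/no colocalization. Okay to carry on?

Yes, carry on. That size range is normal for stage VI nucleoli, and the larger ones often contain vacuoles. Seeing the same holes by DIC in uninjected cells tells you that the NPM1-RFP isn't causing them.

When you score, count the whole area inside the red outline as nucleolus. NPM1 marks the outer granular component, so a protein in the fibrillar interior can be nucleolar with little direct overlap with the red. Take a quick image of an RFP-only nucleus at your usual settings too, so that bleed-through doesn't give you a false yes.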